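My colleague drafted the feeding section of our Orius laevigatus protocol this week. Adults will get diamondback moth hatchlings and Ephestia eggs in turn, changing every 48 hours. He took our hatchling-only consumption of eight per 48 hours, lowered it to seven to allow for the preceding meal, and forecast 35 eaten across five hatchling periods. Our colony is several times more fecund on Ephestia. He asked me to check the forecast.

The allowance is much too small. It assumes that hunger returns within hours, whereas bugs coming off rich food seem to bridge a two-day gap largely on reserves. Eight reflects the appetite of a permanently underfed adult. I would budget about 30% of that, or 2.4 per period, making 12 in total instead of 35. This percentage is only a starting guess from sparse evidence. He should confirm it by running both diets for a few cycles with equal prey numbers, counting what remains and subtracting background losses.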